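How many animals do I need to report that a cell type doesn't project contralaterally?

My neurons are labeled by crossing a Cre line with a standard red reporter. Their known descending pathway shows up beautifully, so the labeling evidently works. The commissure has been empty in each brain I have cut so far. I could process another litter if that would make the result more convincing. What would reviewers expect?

Best answer: Another litter will not help, because every animal has the same detection limit. Your descending pathway shows that you can see axons in bulk. Sparse crossing fibers could still be invisible, and their endings would be lost among red processes belonging to the other side.

Change the labeling instead. Put a strongly expressed, green, Cre-dependent AAV into just one hemisphere. A reasonable first attempt is 200 nL of AAV2-CAG-Flex-ArchT-GFP, left for three to four weeks. Try several source regions, make some injections large, and read each outcome against injection size, as small ones easily give false negatives.

Section through the far side as well as the commissure, starting opposite the injection. Green branches there count even without a visible crossing, provided the green somata are reporter-positive and restricted to the intended site.

Evidence that reporters miss whole pathways is narrow, so I can't tell you the odds for your line. The injection is how you find out. Meanwhile, say only that no commissural axons were detected and that a projection remains possible.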